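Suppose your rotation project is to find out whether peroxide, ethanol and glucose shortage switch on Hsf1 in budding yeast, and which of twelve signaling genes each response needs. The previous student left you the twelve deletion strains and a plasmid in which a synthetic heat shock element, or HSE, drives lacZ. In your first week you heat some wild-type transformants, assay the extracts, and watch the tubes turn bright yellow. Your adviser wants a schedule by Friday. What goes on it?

Put more strain building first, because those yellow tubes establish only that your reporter detects heat. HSE-lacZ can respond to peroxide and hardly notice glucose starvation. Tagged Hsp26 and Btn2, also excellent with heat, can do the opposite. Screen with one type, insist on confirmation from the other, and you may throw away both responses.

So, in wild type and every deletion, make three separate strains: one with HSE-lacZ, one with GFP on native HSP26, and one with GFP on native BTN2. Read lacZ as β-galactosidase activity per milligram of protein, and blot the fusions against actin. Stay between OD600 0.2 and 0.8, since heat induction fades in dense cultures and stationary cells already contain plenty of Hsp26. Check each wild-type reporter with a 20-minute shift from 30°C to 42°C.

Now comes the part that matters most. Try every reporter with every stress, at several doses and times. Take peroxide into the millimolar range, including 3 mM for 30 minutes. Compare 0.05% with 2% glucose over several hours, expecting only a slight rise. Ethanol is unfamiliar, so it keeps the whole panel. Transfer your mocks as well, because fresh medium changes responsiveness.

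Make a table of treated signal divided by matched mock signal, and give each stress whichever reporters rise reproducibly in wild type. One responder is enough for a candidate. If none responds, write "activation was not detected."

How do you confirm a candidate, then? Mutate the HSEs in the promoter that responded and see whether induction is lost. Native genes also listen to Msn2 and Yap1.

Finally, score your deletions with the assigned reporter, using a second stress to show that it still works. Heat won't always serve, since losing SIR2 can remove the lacZ heat response while sparing peroxide.

The evidence for these patterns is thin, and labs disagree, so check them against your own table.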